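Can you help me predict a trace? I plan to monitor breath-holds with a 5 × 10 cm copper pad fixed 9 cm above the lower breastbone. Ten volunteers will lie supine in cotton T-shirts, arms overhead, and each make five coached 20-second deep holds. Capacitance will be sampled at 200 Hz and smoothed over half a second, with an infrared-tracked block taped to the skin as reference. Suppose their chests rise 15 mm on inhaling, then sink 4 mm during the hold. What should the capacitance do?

The body acts as a conductor facing the pad, so capacitance increases as the chest approaches. Taking 9 cm as the resting gap, inhalation narrows it from 90 to 75 mm, and the sag reopens it to 79 mm. Dry cotton is thin and adds little, so the signal mainly follows the skin.

A rough parallel-plate estimate gives 0.49 pF at rest, 0.59 pF at full inspiration and 0.56 pF at the end of the hold. Fringing fields and stray capacitance will make the actual baseline larger and the percentage change smaller, so trust the shape more than those values. Half a second of smoothing will round the corners and slightly delay the trace, but will preserve a drift lasting 20 seconds.

Expect a clear rise on inhalation, followed by a plateau that slopes downward in step with the infrared block, losing roughly a quarter to a third of the initial rise. The capacitance should then drop back to baseline on exhalation.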